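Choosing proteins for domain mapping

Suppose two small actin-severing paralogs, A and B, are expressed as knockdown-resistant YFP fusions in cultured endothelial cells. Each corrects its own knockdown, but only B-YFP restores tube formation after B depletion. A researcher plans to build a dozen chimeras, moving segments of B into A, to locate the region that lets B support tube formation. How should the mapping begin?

Mapping assumes that the native proteins differ in the assay, and these data have not established that. In cultured cells, a small actin-binding protein joined to a larger fluorescent tag can rescue its own depletion while failing at a substitution that its untagged form performs. A chimera series could then locate a segment that matters only to the fusion.

The first construct to build is therefore untagged, knockdown-resistant A. Measure tube formation in control cells and in B-depleted cells given empty vector, B, A-YFP or untagged A. Confirm that untagged A corrects A depletion, and compare the two forms of A by immunoblotting with an antibody against A itself.

Rescue by untagged A means that A can support tube formation at the expressed dose, though not necessarily at its native level. The all-or-none difference on which the chimeras were planned then disappears, and the series should be set aside. Proceed with mapping, using untagged chimeras, only if adequately expressed, self-rescuing untagged A fails while B succeeds.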